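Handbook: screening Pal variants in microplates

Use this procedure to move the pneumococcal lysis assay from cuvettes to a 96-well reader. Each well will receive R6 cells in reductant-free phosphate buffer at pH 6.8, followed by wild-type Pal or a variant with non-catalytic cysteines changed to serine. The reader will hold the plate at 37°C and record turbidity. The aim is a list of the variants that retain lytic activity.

1. Give every enzyme well 5 μg/ml in the same buffer. Dose and buffer both affect how soon lysis starts.
2. Put enzyme-free cells on every plate and read them throughout, because untreated pneumococci also lose turbidity.
3. Program three hours of repeated reads, and leave the plate in after the wild type clears. This step matters most. Wild-type Pal starts at once, but without reductant these mutants cause little lysis for an hour or more and then clear the cells rapidly. By three hours, at least one kills about as well as wild type, although an early read would score it inactive.
4. Correct for control decay, then look over the raw traces, since the correction can distort final values.
5. Fit each completed curve to a Boltzmann sigmoid and list lag and maximal rate separately. The last read alone would hide the delay.
6. Score a drop well below the control as lysis. Enter wells that stay flat as "no lysis within three hours at 5 μg/ml."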